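Can a sensible timetable manufacture negative results? Plant leaves given a pathway for the plastic PHB accumulate it long after fluorescent marker proteins have peaked. Collect them at the markers' best moment, within five days, and a productive pathway may yield no detectable polymer.

Drug testing has a counterpart. Blocking the enzyme MTAP inhibits one cancer line within six days, while others need about twelve and are easily written off as resistant. In each case, a prompt responder has decided how long everything else is given.

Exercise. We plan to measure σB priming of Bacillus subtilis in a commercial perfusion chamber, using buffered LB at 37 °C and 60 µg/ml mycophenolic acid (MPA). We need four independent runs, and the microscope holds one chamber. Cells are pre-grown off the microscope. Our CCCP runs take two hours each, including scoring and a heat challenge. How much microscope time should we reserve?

Solution. Multiplying two hours by four assumes that the replacement stimulus works as quickly as the original. If it doesn't, every replicate repeats the same premature verdict. CCCP corresponds to the marker protein or the prompt cancer line, and MPA to the polymer or the laggards. We could fill a day with reproducible evidence that MPA fails to prime.

In a mother machine, 40 µM CCCP gives a short-lived response, half-maximal at about 20 minutes. MPA takes about 190 minutes and stays elevated. Another chamber may behave differently, so reserve a pilot day with at least 10 hours of MPA imaging. Then provisionally book four full days, one per run, allowing six to eight hours of priming. Adjust that interval from the pilot, so that the four to six frames scored before heating all lie on the plateau.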